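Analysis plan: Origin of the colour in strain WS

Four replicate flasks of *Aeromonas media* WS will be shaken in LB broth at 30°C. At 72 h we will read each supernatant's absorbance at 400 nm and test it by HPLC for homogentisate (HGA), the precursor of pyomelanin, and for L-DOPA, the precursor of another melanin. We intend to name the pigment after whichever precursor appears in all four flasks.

The 72 h harvest comes after the HGA has gone. In WS grown this way, HGA peaks at about one day and is undetectable by two, although darkening continues until day three. All four flasks would agree on a misleading negative. L-DOPA cannot decide the matter, since colourless *Aeromonas* cultures can contain it too.

We will therefore draw the HPLC samples at 24 h, keeping 72 h for absorbance. We will pellet the cells, add 100 µL of glacial acetic acid per mL of supernatant, spin again and freeze at −20°C. The run will include an HGA standard and a sample spiked before preparation. The assignment will also require that deleting *hppD*, the gene for the HGA-forming enzyme, removes HGA and colour, and that restoring it returns both.

A reviewer asks, "How dependable is 24 h, and what if you see nothing?"

It holds for this strain, broth and temperature, but half a day either way leaves only a weak signal. After a blank, we will check spike recovery. If the spike is lost, we will fix the preparation. Otherwise we will regrow and sample every 6 h, starting before colour appears.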